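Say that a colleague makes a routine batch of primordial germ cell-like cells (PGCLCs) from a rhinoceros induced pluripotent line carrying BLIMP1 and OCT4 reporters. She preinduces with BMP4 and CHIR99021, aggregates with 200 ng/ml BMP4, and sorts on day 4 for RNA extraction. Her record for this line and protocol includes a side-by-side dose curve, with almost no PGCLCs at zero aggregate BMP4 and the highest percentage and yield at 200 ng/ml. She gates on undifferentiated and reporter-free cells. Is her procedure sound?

Yes, she should carry on. Aggregate BMP4 becomes a suspect when a line induces poorly after preinduction with BMP4 and a WNT agonist, since further BMP4 can suppress PGCLC formation in that setting. Her preinduction is of that kind, but her dose curve already answers the question for these cells under these conditions. Added BMP4 wins on both percentage and yield, and leaving it out would cost her nearly the whole population.

The routine run goes as follows.

1. Make the base medium from Advanced RPMI 1640, 10% knockout serum replacement, 1× nonessential amino acids and 1× GlutaMAX.
2. Give the cells 24 hours on fibronectin in that medium with 10 ng/ml BMP4, 6 µM CHIR99021 and 10 µM Y-27632.
3. Seed 6,000 cells into each low-attachment U-bottom well. Use the same base with 200 ng/ml BMP4, 100 ng/ml SCF, 50 ng/ml EGF, 10 ng/ml LIF, 10 µM Y-27632, 2.5 µM endo-IWR1, 10 µM forskolin and 10 µM bpV(HOpic). IWR1 and forskolin both stay, because dropping either reduces induction in the presence of BMP4.
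4. Dissociate the aggregates on day 4 and count live cells. Place the BLIMP1 gate using undifferentiated cells and the OCT4 gate using reporter-free cells. Undifferentiated reporter cells express OCT4, so they cannot define its background.
5. Sort cells positive for both reporters. Record their percentage, and multiply the positive fraction by live cells per aggregate to record yield.
6. Confirm identity in the ordinary way, by staining a portion for SOX17, TFAP2C and OCT4, and extract RNA from the rest.

Her gating controls are the right ones, and her dose rests on the very line and protocol she is using. She should keep 200 ng/ml BMP4 in the aggregates and collect her samples as planned.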